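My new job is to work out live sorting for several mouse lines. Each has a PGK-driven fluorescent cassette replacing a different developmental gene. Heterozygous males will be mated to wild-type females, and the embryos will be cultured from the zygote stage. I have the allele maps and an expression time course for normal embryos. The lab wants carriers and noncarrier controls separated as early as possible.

It is tempting to choose one sorting day because the promoter is shared. But PGK onset can follow the host locus, with signal appearing around the 8-cell stage at Pou5f1 and only in blastocysts at Sox2. One early sort would put carriers of late genes among my controls, while one late sort would waste time for the early genes.

So my first task is to find when the embryo itself begins transcribing each host strongly, ignoring maternal RNA and trace expression. That gives me a provisional onset for each line.

The visible fraction should be p = t × d. Transmission, t, is one half here, and d, the share of carriers I can detect, should rise from near zero to near one around that onset.

The evidence is qualitative and covers only two loci, and fluorophore brightness and maturation may contribute. I will therefore image individual embryos beside known noncarriers, genotype them, and choose the earliest stage that separates them cleanly. If well under half glow, I will suspect carriers in the dark pool.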